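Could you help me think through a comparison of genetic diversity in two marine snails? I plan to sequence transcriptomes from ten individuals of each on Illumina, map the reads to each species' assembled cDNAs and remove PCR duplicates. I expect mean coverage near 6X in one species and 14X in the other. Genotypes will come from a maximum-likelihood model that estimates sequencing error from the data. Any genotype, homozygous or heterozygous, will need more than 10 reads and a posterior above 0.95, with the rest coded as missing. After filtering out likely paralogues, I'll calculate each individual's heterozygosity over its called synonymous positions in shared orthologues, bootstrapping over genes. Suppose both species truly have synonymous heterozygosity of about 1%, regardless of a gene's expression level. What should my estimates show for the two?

Low coverage could hide heterozygotes, but you only call genotypes with at least 11 reads. With balanced alleles, the chance that all 11 show the same one is about 0.1%, and the somewhat commoner lopsided cases cost only a small fraction of heterozygotes. Because the threshold applies to homozygotes too, poorly covered positions leave both numerator and denominator. The 6X species will contribute fewer sites, mostly from highly expressed genes, but by your assumption these are equally diverse.

Both estimates should come out close to 1%, with no meaningful difference between the snails and a wider bootstrap interval for the 6X species.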